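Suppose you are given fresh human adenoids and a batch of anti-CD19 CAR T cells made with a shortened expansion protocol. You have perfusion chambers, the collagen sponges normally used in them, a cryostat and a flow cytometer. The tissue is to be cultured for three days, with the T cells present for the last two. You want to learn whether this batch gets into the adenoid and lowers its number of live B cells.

A day-three B cell count reflects what the culture has lost as well as what the treatment has killed. Adenoid perfused between sponges loses immune cells to the medium and becomes less viable even without treatment.

**Question 1. How should you mount and perfuse the tissue, and why?**

Use 0.5% agarose in place of sponges, because it improves both cell retention and survival. Whether it does so by holding cells in or by cushioning the tissue against shear and squeezing is unsettled. For each chamber, surround four 3 mm cubes with 300 µL of the agarose at 40 °C. After it solidifies, supply 10 mL of medium, and move 3 mL in and out at 1 mL/min, resting five seconds between strokes.

**Question 2. Must you free the tissue from its mount before the T cells go in?**

No. Anti-CD19 CAR T cells delivered in the medium enter embedded tonsil and lymph node and deplete B cells there within roughly two days. Follow the same procedure for adenoid, and let your own sections verify entry. With the gel undisturbed and IL-2 and IL-7 in the medium, add one million CFSE-labeled CAR T cells per chamber at 24 hours. Give matched pieces from the same donor an equal dose of untransduced T cells. Collect everything 48 hours later.

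**Question 3. If labeled cells turn out to be scarce in the tissue, has the batch failed?**

Scarcity is expected. CAR T cells make up no more than a few percent of tissue cells, even when they are depleting B cells. Treat entry and killing as separate measurements. First look for CFSE-positive cells within the tissue in sections. Then dissociate the remaining cubes and count live B cells. Judge the batch's killing by how far that count falls below the count in the embedded, untransduced control.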